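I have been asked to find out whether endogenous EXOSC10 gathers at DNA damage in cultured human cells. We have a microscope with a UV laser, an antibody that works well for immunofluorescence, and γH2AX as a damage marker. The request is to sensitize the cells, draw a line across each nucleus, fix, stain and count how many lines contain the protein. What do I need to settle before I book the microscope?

Most EXOSC10 sits in nucleoli, which will dominate my images and probably leave little protein free to move. I could easily score real recruitment as negative. I will therefore release it into the nucleoplasm with 40 nM actinomycin D for one hour before irradiating.

That concentration preferentially inhibits RNA polymerase I. I must resist adding more, because high doses also inhibit polymerase II, which recruitment appears to need. First I will stain unirradiated cells with and without the drug, to confirm that the nucleoli dim and the nucleoplasm brightens.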